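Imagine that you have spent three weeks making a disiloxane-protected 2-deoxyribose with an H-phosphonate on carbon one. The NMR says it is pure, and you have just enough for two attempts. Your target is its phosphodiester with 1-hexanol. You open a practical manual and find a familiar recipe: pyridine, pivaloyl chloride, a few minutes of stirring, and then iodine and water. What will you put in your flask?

Look first at the most abundant nucleophile in that recipe. It is the solvent. Once you activate the phosphorus, you have a good leaving group on a very reactive anomeric carbon, and pyridine can push it off. Much of your three weeks' work may end up as an N-glycosyl pyridinium salt.

So reach for 2,6-lutidine. It is still a base, but two methyl groups flank its nitrogen and make attack on carbon difficult. Dissolve your dry salt in it, add four or five equivalents of hexanol, and then slowly add 4.5 equivalents of pivaloyl chloride. Now be patient, because this takes about a day at room temperature. Let phosphorus NMR tell you when to stop, since waiting too long opens the disiloxane.

Next comes the part people forget: the iodine goes in lutidine too. Use 1.5 equivalents in fifty-to-one lutidine/water, for an hour on ice. After quenching and purification, hope for around forty percent. We are reasoning by analogy for this particular sugar, so verify that your product's anomeric proton still couples to phosphorus.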